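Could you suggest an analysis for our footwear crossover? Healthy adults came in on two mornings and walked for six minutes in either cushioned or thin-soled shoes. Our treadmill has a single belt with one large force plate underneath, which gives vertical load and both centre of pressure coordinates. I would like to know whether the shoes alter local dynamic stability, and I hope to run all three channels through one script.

One script will do, provided it finds a separate fitting interval for each divergence curve. Vertical force typically finishes its fast rise in about 0.5–0.75 stride. Side-to-side centre of pressure (COP) needs about 1.5–2 strides, and fore-aft COP takes longer again, although it repeats every step. If you hard-code one stride, you will dilute the force slope with plateau and measure only the beginning of each COP rise.

I would build the script as follows.

1. Extract an equal number of strides from every session, say 150. Leave them unfiltered and spline-interpolate to 200 samples per stride.
2. Set each channel's delay at the first minimum of its mutual information. Use false nearest neighbours to select the embedding dimension, which is often five.
3. For every embedded point, find the closest point in another cycle. Follow the pairs forward for t strides and average the natural logarithms of their distances to get y(t).
4. Extend t until the curve levels out, leaving the most room for fore-aft COP.
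5. Define the height as R = max(y) − y(0). Regress y on t from where it first reaches y(0) + 0.1R to where it first reaches y(0) + 0.9R. That slope is your exponent per stride.
6. Draw every line over its curve to verify that it covers the fast rise. If most of the height comes from a prolonged creep, these thresholds are unsuitable.
7. Compare the shoes, testing walking speed as a covariate. Repeat with slightly different thresholds and curve lengths to see whether the answer holds.

The durations above are visual estimates from a narrow evidence base, so confirm them on your single-belt machine. Fitting by height treats the channels consistently, but it has not been proven more reliable than fixed intervals. Keep conventional step or stride slopes as well for comparisons with the literature.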